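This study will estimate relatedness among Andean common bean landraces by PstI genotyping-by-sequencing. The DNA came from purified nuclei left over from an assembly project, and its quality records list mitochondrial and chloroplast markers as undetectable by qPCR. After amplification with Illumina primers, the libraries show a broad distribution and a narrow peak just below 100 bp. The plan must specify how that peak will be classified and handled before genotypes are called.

We will classify the peak as probable primer dimer. A similarly sized off-target amplicon is a concern when bean libraries start from total DNA, which supplies abundant mitochondrial template. These libraries started from nuclei with no detectable mitochondrial DNA, so further organelle depletion would serve no purpose.

We will pool the libraries, excise the 200 to 500 bp fraction and verify removal of the peak on a second trace. After sequencing, we will trim adapters, discard reads lacking a barcode and PstI remnant, align the remainder and call genotypes as usual.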